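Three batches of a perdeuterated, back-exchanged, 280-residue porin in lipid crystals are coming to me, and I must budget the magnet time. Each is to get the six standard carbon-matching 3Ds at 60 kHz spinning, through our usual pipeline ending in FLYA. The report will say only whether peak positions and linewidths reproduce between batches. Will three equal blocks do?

This pipeline strings together many similar items by matching them, and repeated values make the order uncertain. With overlapping amides and similar carbons, that is probably why automation can name only a quarter of the residues in a protein this large. For an assignment project, I would include a 4D CO/CA or 3D nitrogen-linking pair from the beginning.

FLYA may well struggle here too. But a peak has the same position and width whether or not it has a residue number, so poor coverage cannot change my report. I will book three equal blocks of six spectra, keep acquisition and processing identical, and compare the overlays and linewidths directly.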